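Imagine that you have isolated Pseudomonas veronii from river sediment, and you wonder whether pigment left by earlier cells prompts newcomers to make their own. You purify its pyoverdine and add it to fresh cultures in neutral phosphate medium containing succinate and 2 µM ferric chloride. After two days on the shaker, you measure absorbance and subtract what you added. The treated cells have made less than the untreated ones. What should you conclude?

It is tempting to say that the pigment switches itself off. But think about your control. Ferric iron precipitates readily in this medium, so those cells were hungry and pouring out pyoverdine. Your treatment fed them iron. Any inducing signal was being judged against a culture already working hard.

You need a quiet control, and you can get one by changing the salt. Put the pyoverdine into iron-free medium first, ready to catch the metal. Then add freshly dissolved, filtered ferrous sulfate to 2 µM. Won't it oxidize? Yes, yet it can still repress synthesis for two days, with no chelator. That does not mean the iron stays ferrous.

Run both salts with zero, one and ten micromolar pigment. Divide supernatant absorbance at 400 nm by 0.019, for a one-centimeter path, and subtract the dose. Your decrease may now become an increase.

We have little evidence beyond one Pseudomonas putida strain, so check that your ferrous control grows and stays almost colorless. If it doesn't, find the lowest iron concentration that represses it.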